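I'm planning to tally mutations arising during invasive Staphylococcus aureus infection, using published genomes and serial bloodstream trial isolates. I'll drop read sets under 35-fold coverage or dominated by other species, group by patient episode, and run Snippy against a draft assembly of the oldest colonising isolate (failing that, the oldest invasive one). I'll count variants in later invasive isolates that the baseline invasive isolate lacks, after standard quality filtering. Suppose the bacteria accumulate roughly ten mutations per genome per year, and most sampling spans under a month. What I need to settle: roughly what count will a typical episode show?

A typical episode will show zero or one new variant, most often zero. Ten mutations a year gives roughly 0.2 per week and 0.8 per month, and diversity already present among sampled colonies will sometimes add a few.

Could unrelated co-infecting strains inflate this? To shift the typical count, they would have to be sampled in a large share of episodes, whereas S. aureus bacteraemia is usually clonal. A different strain would also stand out, with hundreds to tens of thousands of differences, and would barely move the median. Expect a distribution concentrated at zero and one, with a short tail of genuine higher counts.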